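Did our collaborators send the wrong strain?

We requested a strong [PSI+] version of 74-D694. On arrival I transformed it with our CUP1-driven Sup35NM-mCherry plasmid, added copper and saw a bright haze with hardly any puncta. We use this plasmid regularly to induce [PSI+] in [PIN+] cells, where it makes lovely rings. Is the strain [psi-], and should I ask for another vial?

Best answer: Retest it with Sup35NM-GFP first, or Sup35NM-TagRFP-T if you're tied to red. A haze is what real [PSI+] strains commonly give with mCherry. The suspected culprit is cleavage into soluble pieces that keep fluorescing. Your rings don't clear the plasmid, because it can induce the prion and still fail to display existing aggregates.

Run trusted [PSI+] and [psi-][pin-] strains alongside, all with the new construct and 50 µM copper sulfate. Stop as soon as the positive has obvious puncta, then compare the percentages of punctate cells, counting rings and rods separately. Believe a negative only if that positive worked, and back it up with semi-denaturing agarose electrophoresis for Sup35.

The cleavage explanation isn't settled, but you can probe it. Lyse both controls expressing each fusion with glass beads under non-denaturing conditions. Add SDS buffer at room temperature, since boiling kills fluorescence, run SDS-PAGE and scan for fluorescence, wells included. In the positive, fainter wells and stronger fragment bands than with GFP suggest cleavage.

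Skip MG132 and PEP4 or PRB1 deletions, as they don't bring the puncta back.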